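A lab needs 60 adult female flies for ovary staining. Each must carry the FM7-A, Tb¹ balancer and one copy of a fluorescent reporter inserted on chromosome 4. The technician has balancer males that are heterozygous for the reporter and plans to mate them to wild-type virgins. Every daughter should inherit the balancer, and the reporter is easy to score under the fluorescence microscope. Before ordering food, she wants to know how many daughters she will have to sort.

The number follows from the father's chromosomes. FM7-A is an X;4 translocation. Its large piece, Ts(1), carries Bar and Tubby. Its essential X tip and rDNA are attached to an unmarked fourth chromosome, Ts(4). A male needs both pieces, so the father is Ts(1)/Y; Ts(4)/reporter. Using fathers homozygous for the reporter is no shortcut, because they would lack Ts(4) and die.

Start with the sperm. Daughters come from sperm bearing Ts(1). Let a fraction t of those carry the reporter, leaving 1 − t with Ts(4).

Next, allow for survival. Daughters receiving Ts(4) have two X tips, and we set their survival to 1. Daughters receiving the reporter have only their mother's X tip and survive at a relative rate v.

The adult classes therefore stand in the ratio tv to 1 − t, and the reporter fraction among daughters is

p = tv/(tv + 1 − t).

Collecting N reporter daughters means sorting about N/p. The Mendelian answer of 120 assumes t = 0.5 and v = 1. If losing one tip roughly halves survival, then p = 0.25/0.75, or one third, and the answer becomes 180.

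Neither input is secure. That survival figure is rough and does not separate the missing tip from ordinary balancer costs. More seriously, t is unmeasured. The X and Y pair through their rDNA, so Ts(4) might move away from the Y and enter most daughter-producing sperm. Reporter daughters would then be far rarer than one third.

The last step thus matters most. Run a pilot of the same cross and score the sexes separately, since fluorescent sons could conceal a shortage of fluorescent daughters. Calculate a binomial confidence interval for p among daughters, and divide 60 by its lower limit. Order enough food to raise that many daughters along with their brothers.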